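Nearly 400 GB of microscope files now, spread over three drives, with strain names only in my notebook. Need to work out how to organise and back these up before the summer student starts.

I'll back everything up as it stands, then gather it in one place and link it to the notebook with a spreadsheet. At 400 GB, copying takes an afternoon, so the real job is recording the strains.

1. Copy first. I'll put each drive in its own folder on institutional storage, verify the copies with checksums using rclone or similar, and scan the notebook pages, since they are my only key.

2. Keep three copies. The server will be the master, with a 2 TB external drive, unplugged between weekly updates, and an automatic, versioned off-site backup. Plain syncing won't do because it also copies deletions. Without a server, a workstation plus university cloud backup is fine.

3. Use one layout. Each project gets raw and analysis folders, with one subfolder per session, named like 2025-05-14_initials_heatshock. Raw files stay read-only, in their native format and with their existing names, because renaming can break multi-file datasets. Duplicates go only when their checksums match.

4. Build the index. I'll export a file listing and give each sample in each session a row for path, date, strain ID, label, condition, microscope and notebook page. A second sheet will link strain IDs to genotypes and freezer positions. Acquisition dates in the image metadata are safer than file dates, which can change on copying. Current projects come first, and uncertain matches get flagged.

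5. Set up the student. They'll get read access to the old data, their own writable folder and a one-page guide. New filenames will include date, strain ID, condition and number, and every session will be copied and indexed that day.

OMERO would be worthwhile if the facility already runs it, but otherwise the spreadsheet is enough. Before the student arrives, I'll restore one session from backup and ask a labmate to identify its strains without my notebook. The three old drives stay untouched until both tests pass.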